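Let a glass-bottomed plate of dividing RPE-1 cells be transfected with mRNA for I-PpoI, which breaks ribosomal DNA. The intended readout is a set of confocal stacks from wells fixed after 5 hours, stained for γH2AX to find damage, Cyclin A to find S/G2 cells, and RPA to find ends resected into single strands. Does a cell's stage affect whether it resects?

A fixed cell shows which foci are present, without showing when they arose. Two groups that start at different times can therefore look similar once both have started. In RPE-1 given I-PpoI mRNA, resection is largely limited to S/G2 through hour 2 and appears in G1 by about hour 4. Hour 5 follows both starts.

So fix sister wells at hour 2 too. At each time, calculate nucleolar RPA foci per damaged cell, less inactive-nuclease background, for each Cyclin A group. If the difference shrinks, answer from hour 2 and list late G1 signal separately.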